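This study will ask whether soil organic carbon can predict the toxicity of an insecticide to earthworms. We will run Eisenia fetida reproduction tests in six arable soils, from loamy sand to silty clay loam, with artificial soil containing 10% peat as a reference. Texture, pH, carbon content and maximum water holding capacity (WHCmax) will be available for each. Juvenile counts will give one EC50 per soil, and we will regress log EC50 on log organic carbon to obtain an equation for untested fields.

The regression will use EC50s obtained at a common suction of pF 1.6 (−40 hPa). A common percentage within the customary 40–60% of WHCmax would leave water availability varying among soils. If the finer soils also hold more carbon, any moisture effect could enter the carbon slope.

The physical cause is known: soils have different pores and hold water with different force. At 60%, estimated suction in fine soil can be tens of times that at pF 1.6. Whether this reduces E. fetida reproduction is unsettled, although high suction does so in other earthworms. Moisture may also alter insecticide uptake. Our procedure is the same either way, because matching suction removes the confounding. Valid controls are obtained at pF 1.6, and we assume no gain in juveniles over 60%.

1. We will sieve each soil, pack it as in the vessels, and measure dry bulk density and retention in triplicate from pF 0 to at least 2.5.
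2. We will fit a van Genuchten curve, substituting a bimodal curve where the fit is poor.
3. The gravimetric target will be volumetric water content at pF 1.6 multiplied by water density and divided by dry bulk density. We expect about 55% of WHCmax for the reference and roughly 65–80% for the arable soils, and will accept targets above 60%.
4. Field soils will be dosed air-dry or slightly moist. Each vessel will then be wetted separately to limit compaction, with existing water and dosing solution included in the total.
5. Worm-free vessels will be checked after two days, and water content kept within 10% of the target value. We will watch aeration in the loamy sand, which may approach saturation.
6. We will estimate each EC50 against that soil's own control and fit the regression.

Toxicity can still vary severalfold at equal suction. We will model that remaining variation and report the equation as applying at pF 1.6.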